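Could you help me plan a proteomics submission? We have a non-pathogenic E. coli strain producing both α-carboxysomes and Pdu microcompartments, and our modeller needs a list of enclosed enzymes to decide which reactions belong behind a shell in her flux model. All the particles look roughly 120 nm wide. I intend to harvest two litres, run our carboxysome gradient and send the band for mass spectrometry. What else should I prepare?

Prepare two samples. Equal size does not ensure equal recovery, so your band could omit the Pdu population, and the model would wrongly put its reactions in the cytosol.

Before lysis, assign one litre to the standard carboxysome protocol and one to the standard Pdu protocol, altering neither. Test each product for both Rubisco and diol dehydratase, then submit them separately. Build the enzyme list from both, checking lysate and discarded material before labelling anything cytosolic. Evidence for this selectivity is limited to one host, so run single-operon controls through each protocol.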